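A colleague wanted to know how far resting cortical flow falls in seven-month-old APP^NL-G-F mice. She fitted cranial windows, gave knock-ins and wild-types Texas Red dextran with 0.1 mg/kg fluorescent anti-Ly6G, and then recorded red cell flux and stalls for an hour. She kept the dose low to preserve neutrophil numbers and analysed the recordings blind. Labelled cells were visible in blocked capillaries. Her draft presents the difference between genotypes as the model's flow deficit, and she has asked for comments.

The draft probably understates the deficit. Neutrophils that survive labelling can still behave differently, and this dose can increase flow in amyloid mice, most likely by making the cells less adhesive. Wild-types have roughly a tenth as many blocked capillaries and little to gain. Treating everyone alike therefore narrows the gap, and the cells still visibly lodged say nothing about those that were released.

She should reverse the order, measuring flux and stationary plasma shadows first and adding antibody only to identify cells. The pre-antibody comparison belongs in the abstract.

The low-dose effect rests on little evidence, and findings elsewhere are mixed, so she should test it. That means tracking the same vessels before injection and throughout the hour in age-matched mice of each genotype, alongside isotype controls, and testing the genotype-by-treatment interaction.

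With fractional rises a in knock-ins and w in wild-types, her existing deficit d becomes approximately 1 − (1 − d)(1 + w)/(1 + a), with uncertainties propagated. Otherwise, she should describe it as a post-antibody deficit and a likely underestimate.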